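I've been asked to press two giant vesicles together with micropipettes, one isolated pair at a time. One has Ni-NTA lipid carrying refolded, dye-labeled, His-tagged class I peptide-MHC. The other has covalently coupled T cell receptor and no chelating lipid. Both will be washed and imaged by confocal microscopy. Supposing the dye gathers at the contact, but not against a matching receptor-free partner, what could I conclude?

I'd be crediting a bright junction to a receptor, so I should ask whether the ligand could build one unaided. Proteins lined up on facing membranes can grip their own kind, probably because many weak bonds cooperate. Class I preparations like mine can do this between Ni-NTA vesicles, making receptor binding look stronger than it is.

But that bridge needs peptide-MHC anchored on both sides. My second vesicle offers nothing for a His tag to hold, and there is no third vesicle touching the pair.

So I could conclude that the accumulation depends on the receptor coat. I'll go ahead as planned, subtracting background, dividing contact intensity by the labeled vesicle's free-membrane intensity, and comparing the two kinds of partner.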